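Mice with two copies of one conditional Atf4 allele can have small eyes before anyone deletes the gene. The DNA inserted to permit deletion disrupts splicing, so these intended controls already lack the protein, and deletion appears to change nothing. Any reference that already carries the defect under study will understate a treatment's effect.

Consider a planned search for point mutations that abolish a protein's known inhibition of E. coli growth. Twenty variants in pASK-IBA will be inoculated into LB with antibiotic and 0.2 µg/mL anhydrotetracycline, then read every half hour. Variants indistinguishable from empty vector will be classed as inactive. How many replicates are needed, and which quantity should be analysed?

Here inactivity means resemblance to a manipulated reference, which is safe only if the manipulation leaves growth alone. The induced empty vector stands where the undeleted mouse stood. If it is already impaired, working variants may be scored as dead, and their altered residues wrongly declared essential. Extra replicates cannot restore the lost separation.

Induction at inoculation can cause just this impairment, although anhydrotetracycline spares plasmid-free cells. The reason is unknown, but whereas the mouse allele needs replacing, the vector can stay. Grow at least three independent cultures per plasmid to OD600 0.5, then split them between inducer and solvent. After two hours, calculate doublings as log2(final OD / OD at induction), and subtract the uninduced value from the induced one. Verify that this difference is near zero for empty vector before comparing the variants with it.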